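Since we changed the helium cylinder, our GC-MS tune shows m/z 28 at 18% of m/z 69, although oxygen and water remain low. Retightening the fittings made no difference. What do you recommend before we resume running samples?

The likeliest cause is nitrogen in the gas supply, either from the new cylinder or from air admitted during the change. An ordinary leak gives m/z 28 and 32 at roughly 4:1. However, an oxygen and moisture trap can disguise an upstream leak by letting only the nitrogen through.

First, confirm that the cylinder is 99.999% helium and check the regulator and fittings before the trap with an electronic leak detector. Replace any leaking seal or ferrule, since further tightening can damage it.

Next, purge the line by setting the inlet to split with about 200 mL/min total flow and gas saver off for 30 to 60 minutes. Restore normal flow, let it settle and repeat the air and water check. If nitrogen is falling, it's trapped air, and you can leave it at about 50 mL/min overnight because traps release nitrogen slowly.

If it stays level, swap to a known good cylinder, ideally from another lot, purging the regulator before connecting it to the trap. A drop implicates the new cylinder, which should go back. If nothing changes, isolate the pressurized supply line and watch for a pressure drop over 30 minutes.

Resume once m/z 28 meets your instrument's limit, typically below 10% and preferably below 5%, and a tune and check standard pass. Replace the trap if its indicator has changed.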